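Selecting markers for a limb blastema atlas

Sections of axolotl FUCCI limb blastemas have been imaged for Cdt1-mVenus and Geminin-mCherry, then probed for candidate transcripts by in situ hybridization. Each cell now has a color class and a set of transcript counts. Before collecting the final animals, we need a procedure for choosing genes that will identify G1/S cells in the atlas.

The usual approach selects genes enriched in double-positive cells, but it can select division genes, because both colors recur from G2/M through mitosis.

1. Supply EdU until fixation for longer than G2 plus M, since shorter exposures miss cells that have finished replicating.
2. Choose markers from EdU-negative, nonmitotic double-positives, which are at G1/S and have yet to replicate. Labeled ones are G2/M.
3. Pilot the timing until mitoses are labeled and mVenus-only nuclei are essentially unlabeled, because the split is unmeasured in limb and results elsewhere are inconsistent.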